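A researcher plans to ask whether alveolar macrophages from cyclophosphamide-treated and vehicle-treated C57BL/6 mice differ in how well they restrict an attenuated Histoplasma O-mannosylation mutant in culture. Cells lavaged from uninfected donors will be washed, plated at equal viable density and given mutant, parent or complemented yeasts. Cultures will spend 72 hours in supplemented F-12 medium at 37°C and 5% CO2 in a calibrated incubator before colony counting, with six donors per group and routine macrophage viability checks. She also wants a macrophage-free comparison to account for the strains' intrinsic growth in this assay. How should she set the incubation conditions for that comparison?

The macrophage-free wells have to show what each strain would have done in this assay had the macrophages been left out. Fewer mutant colonies could reflect restriction by the cells or simply poor growth under the culture conditions, so the comparison must reproduce whatever stresses those conditions impose.

Temperature deserves the closest look, because defective O-mannosylation can weaken the wall and make yeasts sensitive to heat. In animals, cyclophosphamide could alter fever and thereby change mutant survival independently of macrophage killing. Here, though, the donors are uninfected and their cells share a calibrated incubator at 37°C. Body temperature does not carry over, and a monolayer cannot appreciably warm its well. Any heat sensitivity at 37°C will be captured by controls at 37°C, whereas a cooler or febrile setting would introduce a mismatch.

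The medium comes next. Histoplasma yeasts grow poorly in some mammalian culture media, which might tempt her to use a shaken fungal broth. However, F-12 is the basis of standard Histoplasma medium, and changing the nutrients or aeration would measure growth in a different assay. Conditions inside the phagosome will differ from those in the medium, but that is part of the macrophage effect she wants to measure.

Drug carryover could in principle imitate restriction, but cyclophosphamide requires activation in the liver, its active products are short-lived, and the lavaged cells are washed. There is no reason to add it to the control wells. Equal viable plating and the viability checks already address the possibility that treated donors merely supply fewer living cells.

She should incubate each of the three strains without macrophages in the same supplemented F-12 at 37°C and 5% CO2 for 72 hours, alongside the cocultures, with the same inoculum, volume, plate format and harvest procedure. Each strain's recovery from macrophages can then be expressed relative to its own macrophage-free count and compared between donor groups. This ordinary matched control is very likely all she needs.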